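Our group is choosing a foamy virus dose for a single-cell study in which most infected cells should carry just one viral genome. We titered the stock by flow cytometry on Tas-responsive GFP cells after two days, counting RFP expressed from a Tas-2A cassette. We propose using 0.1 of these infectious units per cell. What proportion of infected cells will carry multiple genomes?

Your titer counts only infections that make Tas. If these are a fraction p of all infections, the total multiplicity is m = 0.1/p. Silent or defective genomes can dominate even in permissive cells, so start with p = 0.1, giving m = 1.

Under Poisson statistics, the multiply infected share is 1 − m/(exp(m) − 1). That is about 40%, against 5% from the uncorrected titer. High red-green overlap cannot reveal this, because both colors require Tas.

This p is provisional. Before choosing a dose, measure the green share of constitutively marked cells at low multiplicity.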